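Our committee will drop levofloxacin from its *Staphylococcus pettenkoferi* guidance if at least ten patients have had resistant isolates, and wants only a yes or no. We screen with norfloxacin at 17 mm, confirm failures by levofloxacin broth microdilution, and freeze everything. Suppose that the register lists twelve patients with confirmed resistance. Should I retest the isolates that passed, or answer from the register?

Your count passes through a filter designed around other species, and such filters can miss cases in an atypical one. Borrowed replication speeds similarly understate how much a slow-growing bacterium's partly copied chromosomes distort gene counts, probably because it also replicates slowly. *S. pettenkoferi* usually gives zones near 36 mm, and resistant isolates can pass at 22–25 mm, probably as a result. Your register may well be incomplete.

For that to matter, though, the missing cases would have to be able to change the decision. They can only raise the total, and your twelve, each confirmed against levofloxacin itself, already exceed ten. Leave the isolates in the freezer and answer from the register: yes, the criterion is met.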